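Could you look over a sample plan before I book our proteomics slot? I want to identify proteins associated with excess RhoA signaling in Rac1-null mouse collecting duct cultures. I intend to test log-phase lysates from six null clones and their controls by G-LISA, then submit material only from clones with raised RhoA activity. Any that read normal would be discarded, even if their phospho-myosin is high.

You could end up discarding every clone. In this cell type, Rac1 loss leaves asynchronous RhoA readings looking normal, and the increase appears after G2 arrest with RO-3306.

Split each clone and control three ways. Give one set 2 µM RO-3306 for 20 hours and lyse promptly. Hold another at G1/S with 2 mM thymidine (18 hours on, 9 off, 18 on), and leave the third cycling. Compare genotypes only within a treatment. Choose clones from the G2 comparison, and submit identically arrested null and control material, labeled as RO-3306-treated.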